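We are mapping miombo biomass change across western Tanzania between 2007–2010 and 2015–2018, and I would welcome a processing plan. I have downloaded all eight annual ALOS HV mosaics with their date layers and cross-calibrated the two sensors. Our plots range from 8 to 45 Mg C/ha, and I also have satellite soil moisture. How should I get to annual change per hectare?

Expect stripes when you subtract, because adjacent paths were acquired on different days. Your moisture data may explain little of them, probably partly because the mosaics arrive already adjusted. A simple mean retains some of every bad pass, so screen before compositing.

Make 16 one-hectare maps, one per early–late pairing, of 100 × (late − early)/(early × years elapsed), using linear power. Move a window, 240 km across track by 90 km along, in one-third steps. Inside it, separate path combinations by their day gaps.

For each combination, obtain the 25th and 75th percentiles of change and the fraction of woodland (above 10 Mg C/ha) exceeding the median of all pairings. Flag it if any value lies outside the central 80% for that window. Remove locations from a pairing when a majority of their windows flag them.

Now average each period's backscatter and dates, counting each year once per surviving pairing. Apply your biomass calibration, subtract and divide by the local interval.

Look for faded seams, quiet stable plots and preserved clearings. The settings come from one region, so try alternatives.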